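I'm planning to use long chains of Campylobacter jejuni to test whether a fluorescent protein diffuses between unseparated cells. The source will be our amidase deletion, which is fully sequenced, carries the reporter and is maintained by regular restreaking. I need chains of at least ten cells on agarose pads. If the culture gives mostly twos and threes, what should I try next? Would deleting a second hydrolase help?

Best answer: You are relying on a harmful trait staying put in a line that keeps being regrown. Such traits can diminish as cells adapt, so today's culture may be a poor guide to what the mutation first did.

In your case, routine restreaking could remove the very chains you need. You would then blame a backup enzyme and build a double mutant, when the single deletion might have sufficed.

A C. jejuni amidase mutant can go from very slow growth and some extremely long chains to better growth and only short chains in around five passages. Whole-genome sequencing may reveal no suppressor, and the cause hasn't been established. Judge the deletion in fresh isolates before adding another.

If you have no stock frozen at isolation, remake the deletion in a parent that already carries the reporter, which saves later passages. Keep several independent colonies, especially tiny or tacky ones, and freeze aliquots immediately. Mount cells gently, straight from plates. Passage the isolates and parent at least five times, or as often as your current line if that is more, and compare early with late stocks. If the long chains are confined to the early ones, begin every diffusion experiment from an early aliquot with minimal regrowth.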